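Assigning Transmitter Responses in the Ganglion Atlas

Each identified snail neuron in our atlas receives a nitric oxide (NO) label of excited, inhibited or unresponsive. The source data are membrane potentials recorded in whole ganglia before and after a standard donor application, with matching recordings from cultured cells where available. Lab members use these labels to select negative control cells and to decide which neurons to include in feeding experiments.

A neuron already saturated by its ganglion's NO can give the same flat trace as one that cannot sense NO. Never assign “unresponsive” from untreated ganglia alone.

1. Note nearby NO-producing cells, because diffusion makes synaptic contact unnecessary.

2. Pretreat separate ganglia for one to two hours with 1 mM L-NAME and 100 µM 7-nitroindazole. This is the critical step, as it suppresses their own synthesis. Run time-matched vehicle controls to account for solvent and aging.

3. Apply the standard donor dose, which bypasses the inhibited enzyme.

4. Subtract pre-donor voltage from voltage at 30 seconds and 3 minutes, measuring between spikes to avoid distortion. Compare the groups directly.

5. If depolarization emerges, approaching any culture value, enter “excited, masked by endogenous NO.” Such cells are unsuitable as negative controls.

6. Look for a more negative baseline with inhibitors and with a scavenger, because evidence for this procedure is thin.

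7. Leave persistently flat cells provisional until you have considered incomplete inhibition, drug access, opposing inputs and culture-induced changes.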